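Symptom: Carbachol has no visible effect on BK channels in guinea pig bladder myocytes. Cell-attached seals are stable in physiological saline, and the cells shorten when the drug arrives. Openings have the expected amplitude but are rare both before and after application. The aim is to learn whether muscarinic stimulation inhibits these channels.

Comparing rest with carbachol can miss inhibition, because resting channels barely open and carbachol releases calcium that activates them. Keep 1.8 mM calcium in the bath, apply 1 µM ionomycin until activity levels off, then add carbachol with ionomycin still present. This supplies openings to suppress and should prevent any further calcium rise, which you can verify by imaging. Avoid chelators, since the inhibitory pathway may need calcium. Report the fractional fall from the plateau in NPo, the mean number of open channels, alongside vehicle controls.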